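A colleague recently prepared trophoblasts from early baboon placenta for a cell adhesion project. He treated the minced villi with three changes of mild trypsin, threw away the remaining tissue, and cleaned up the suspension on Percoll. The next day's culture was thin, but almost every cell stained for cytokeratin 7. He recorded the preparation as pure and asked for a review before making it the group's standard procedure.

Calling this pure could count CK7/vimentin double-positive cells as clean trophoblasts and standardize throwing away the best material. In early rhesus villi, such cells can dominate the first three digests, whereas rounds 4–8 can give abundant trophoblasts with little stroma after Percoll and plating. Baboon tissue needs its own check. He should collect eight digests individually, culture each for 24 hours, and stain both markers with a nuclear dye. He should then keep the productive, well-attaching fractions in which at least 90% of cells show cytokeratin 7 (CK7) without vimentin.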